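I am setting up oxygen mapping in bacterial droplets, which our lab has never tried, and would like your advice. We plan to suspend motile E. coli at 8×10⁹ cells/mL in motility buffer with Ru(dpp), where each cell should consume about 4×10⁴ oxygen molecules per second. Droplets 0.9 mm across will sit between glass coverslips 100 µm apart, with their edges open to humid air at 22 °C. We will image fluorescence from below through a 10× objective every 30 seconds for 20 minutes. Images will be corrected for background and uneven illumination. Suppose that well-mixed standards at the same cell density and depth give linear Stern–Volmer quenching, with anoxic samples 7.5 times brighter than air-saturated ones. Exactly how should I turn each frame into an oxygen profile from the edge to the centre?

My first thought is to treat the bright centre as anoxic and the edge as air-saturated, but I need to check whether respiration can actually outrun diffusion.

Consumption is 8×10⁹ × 4×10⁴ = 3.2×10¹⁴ molecules/mL/s. Since 1 µM is 6×10¹⁴ molecules/mL, that is 3.2/6 = 0.53 µM/s. Glass blocks oxygen, so supply is radial. With a radius of 0.45 mm and diffusivity of 0.002 mm²/s, the steady central deficit is qR²/4D = 0.53 × 0.45²/0.008, or about 13 µM. Against roughly 270 µM at saturation, that is only 13/270, or 5%.

Could anoxia develop later? The settling time is about R²/5.8D = 0.2025/0.0116, or 17 seconds, so waiting won't deepen the profile. The centre cannot be my zero.

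I would expect it to be only 7.5/(1 + 6.5 × 0.95) = 1.045 times as bright as the edge. Small lamp drifts or bleaching could rival that, which favours a reference within each frame. The meniscus distorts the very edge, but 50 µm inside it the predicted deficit is just 13 × (1 − 0.40²/0.45²), about 3 µM, making that a good anchor.

The standards account for uniformly distributed cells, but these can swim. Aerotaxis or accumulation at the interface might change local scattering or bound dye enough to imitate a signal this small.

So I would fit the droplet outline in each corrected frame, average intensity in 10 µm rings, and discard the outer 50 µm, or more if the meniscus extends further. I would call the outermost retained intensity Iref and assign it 267/270, or 0.99, of saturation. Its quenching factor is 1 + 6.5 × 0.99 = 7.44, giving C(r) = 270 µM × [7.44 × Iref/I(r) − 1]/6.5, which I would plot against distance from the edge.

I expect a steady, shallow bowl about 13 µM deep. I am confident there is no anoxic core at your stated consumption, but less sure you can resolve the dip. Before believing it, I would check that a non-respiring droplet reads flat, and use transmitted-light images to check that the live cells stay evenly spread.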